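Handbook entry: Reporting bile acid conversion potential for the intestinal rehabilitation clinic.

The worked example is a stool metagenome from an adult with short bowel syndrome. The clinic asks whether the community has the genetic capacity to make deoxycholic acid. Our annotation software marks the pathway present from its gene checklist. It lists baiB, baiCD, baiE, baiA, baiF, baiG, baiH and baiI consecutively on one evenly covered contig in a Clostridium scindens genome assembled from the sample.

1. Accept the checklist result and report the capacity as present. The sample contains the complete operon in a known producer.
2. Record the contig as your evidence. Checklists mislead when scattered reads from unrelated bacteria resemble baiA, baiB, baiCD, baiF and baiH. Here all eight genes, including baiE, sit together, so that explanation does not apply and no rescoring is needed.
3. Word the report as genetic potential, because DNA does not show how much deoxycholic acid is being made.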